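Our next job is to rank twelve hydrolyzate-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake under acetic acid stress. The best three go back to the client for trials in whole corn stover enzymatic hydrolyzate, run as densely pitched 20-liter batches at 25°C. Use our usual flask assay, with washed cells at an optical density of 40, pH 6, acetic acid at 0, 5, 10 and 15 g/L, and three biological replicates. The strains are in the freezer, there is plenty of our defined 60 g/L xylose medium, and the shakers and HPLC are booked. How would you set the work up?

Thirteen strains at four acid levels in triplicate gives me 156 flasks, so I want to be sure they will pick the right winners. The high density suits a densely pitched process and limits growth, which makes specific rates easier to calculate. Oxygen will be limiting at an optical density of 40, but our usual uniform fills and shaking should keep the comparison fair. At pH 6 only about 5 percent of the acetic acid is undissociated, though going up to 15 g/L should still separate the strains.

What bothers me is the medium. With xylose as the only sugar, the assay measures cells that are free to make and use their xylose machinery from the start. Whole corn stover enzymatic hydrolyzate includes the digested cellulose, so it will normally contain more glucose than xylose. S. stipitis will consume that glucose first, repressing xylose use, and must then induce the pathway with ethanol accumulated, oxygen scarce and acetic acid present. It can stall at that switch, and a dense pitch won't necessarily rescue it.

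An isolate could therefore lead on pure xylose and still leave most of it unfermented in the client's batches. Adaptation to hydrolyzate may have improved the switch in some isolates and not others. I can't be sure the ranking would change, but our usual medium would never show me, and having plenty of it is no reason to use it unaltered.

I'll supplement our 60 g/L xylose medium with glucose at the client's concentration, or about 75 g/L if that figure is unavailable, and otherwise run the usual assay at 25°C, as three replicate sets of 52 flasks. I'll continue HPLC sampling well past glucose exhaustion and calculate xylose uptake per unit biomass over a fixed window starting when each flask's glucose runs out, so that any lag counts against the strain. The three isolates that most outperform the parent on that measure under acetic acid go to the client.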